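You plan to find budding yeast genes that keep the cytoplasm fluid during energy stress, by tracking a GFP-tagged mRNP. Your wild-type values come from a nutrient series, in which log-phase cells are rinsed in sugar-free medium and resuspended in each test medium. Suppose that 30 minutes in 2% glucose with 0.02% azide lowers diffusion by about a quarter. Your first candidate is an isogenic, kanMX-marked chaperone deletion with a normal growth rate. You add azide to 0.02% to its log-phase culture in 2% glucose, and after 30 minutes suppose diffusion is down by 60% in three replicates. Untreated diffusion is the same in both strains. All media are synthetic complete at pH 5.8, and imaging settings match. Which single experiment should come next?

The gap between a quarter and 60% is large, but the two numbers come from different treatments. Your wild type met azide in fresh medium after a rinse, while the mutant met it in medium it had been growing in for hours.

Glucose depletion is unlikely to matter, since a log-phase culture has used only a few grams of its twenty per litre. The sugar-free rinse is a stress, but it lasts minutes, and the cells then have half an hour in glucose to recover. Normal growth and matching untreated diffusion argue against general sickness or a marker effect, and three replicates make noise a poor explanation.

Acidity is harder to dismiss. Synthetic complete medium is weakly buffered, and yeast taking up ammonium can release a millimolar or more of acid during log growth. Unless you added buffer, a medium prepared at pH 5.8 could easily be near 4.5 when the azide goes in.

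Azide enters mainly as uncharged hydrazoic acid, which has a pKa near 4.7. About 7% of your 3 mM dose is in that form at pH 5.8, compared with about 60% at pH 4.5. The mutant may therefore have seen eight times the permeant dose. Respiration is probably blocked either way, but the extra acid could lower cytosolic pH and drain ATP, both of which should slow your particle. Untreated cells would hold their internal pH and show no difference.

I would next run the mutant and wild type side by side through the original rinse and resuspension, using one batch of fresh pH 5.8 medium with glucose, with and without azide. Match the cell densities and check the pH at 30 minutes. I think it more likely than not that most of the gap will close, though the acidification is still my inference. If the mutant again falls by about 60% against a quarter, you have a candidate worth pursuing.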